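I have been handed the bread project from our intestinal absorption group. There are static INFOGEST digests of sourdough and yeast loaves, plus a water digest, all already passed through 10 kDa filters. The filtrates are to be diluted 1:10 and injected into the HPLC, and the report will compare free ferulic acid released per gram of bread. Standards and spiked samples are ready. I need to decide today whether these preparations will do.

The 10 kDa cutoff makes me pause, because I know where it causes trouble. On Caco-2 monolayers, such filtrates can sharply reduce electrical resistance at 1:10 with MTT viability still normal, and the leak can pass for absorption. For that work I would use 3 kDa at 1:10, trying 1:5 only food by food. Since reports from different labs conflict, I would also check resistance against medium-only wells.

But these samples are going into an HPLC. No cell layer is involved, so there is no barrier to damage. The filter only has to remove enzymes and other large material before injection, and 10 kDa does that job.

I will use the filtrates as they are. I will run the standards, check spike recovery, and subtract any signal from the water digest. Then I will multiply each concentration by the dilution factor and total digest volume, and divide by the mass of bread. I will report the result as bioaccessible free ferulic acid, since I am measuring release during digestion.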